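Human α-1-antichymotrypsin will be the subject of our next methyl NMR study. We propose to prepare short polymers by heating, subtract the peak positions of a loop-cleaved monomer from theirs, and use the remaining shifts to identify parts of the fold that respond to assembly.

We will first cleave the monomer at P1–P1′, trying chymotrypsin and tolerating losses as covalent complex. Cutting elsewhere can mislead: in antitrypsin, Glu-C cleavage at P5–P4 creates apparent assembly shifts near the base of sheet A, whereas the P1–P1′ product nearly duplicates the spectrum of small heat-induced polymers. This advantage remains to be shown for antichymotrypsin, so we will verify the cleavage site by mass and examine the overlay under identical conditions without presuming agreement. The confirmed P1–P1′ monomer will then serve as the baseline for subtraction.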